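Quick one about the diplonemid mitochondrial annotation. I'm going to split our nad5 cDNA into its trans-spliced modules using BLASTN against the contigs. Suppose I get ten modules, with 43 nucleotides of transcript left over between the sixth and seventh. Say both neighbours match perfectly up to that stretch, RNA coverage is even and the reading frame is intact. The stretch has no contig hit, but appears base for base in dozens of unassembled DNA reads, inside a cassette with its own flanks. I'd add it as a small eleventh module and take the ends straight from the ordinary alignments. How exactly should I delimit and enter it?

My first worry with an unmatched stretch in a diplonemid transcript would be RNA editing, since appended uridines or clustered substitutions can hide its origin. But your 43 nucleotides occur base for base in DNA, so editing isn't needed to explain them. Could the stretch be several tiny modules joined together? A continuous match inside its own cassette makes that very unlikely, and 43 nucleotides is a credible module length.

Next I'd wonder about an artefact. Even RNA coverage and an intact frame argue against a chimeric cDNA, while dozens of DNA reads exclude sequencing error. The missing contig is unsurprising, because these chromosomes share long repeated regions that assemble badly. The cassette setting also makes a stray nuclear match improbable.

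That leaves the ends. An alignment can run a base or two into flanking DNA that happens to match the next module. This would show up as a small overlap between hits, and would affect only the junction coordinate, leaving the module count and protein unchanged.

I'm confident you can go ahead as planned. Make a consensus of the supporting reads, including both flanks, add it to your contigs, and align the whole cDNA as before. Where the hits abut, take those ends directly. If they overlap, assign the shared bases consistently to one side and note the ambiguity. Enter the stretch as module 7 of eleven, renumber the old 7 through 10 as 8 through 11, and record its transcript coordinates, cassette coordinates and strand, with the read consensus as its genomic source.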